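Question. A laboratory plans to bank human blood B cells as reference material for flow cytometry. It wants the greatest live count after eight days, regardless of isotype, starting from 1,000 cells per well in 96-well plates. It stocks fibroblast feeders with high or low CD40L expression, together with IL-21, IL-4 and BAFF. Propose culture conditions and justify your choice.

Model answer. A shelf of growth-promoting agents invites us to use them all at full strength. That assumes their benefits add up. However, a factor that supports cells in one setting may burden them in another, so each has to be judged in the company it will keep.

The all-inclusive recipe here would put IL-4, known as a survival factor, alongside IL-21 and the strongest feeder. Its effect cannot be deduced from those reputations, and in practice this combination can perform worst, for reasons not yet established. The laboratory would bank fewer vials and might assume that it had reached the cells' limit.

IL-4 can lower both survival and yield in these cultures even at 1 ng/mL, especially when CD40L is high. As isotype is irrelevant, I would omit it and use about 10 ng/mL IL-21 alone, since BAFF adds little. High-expressing feeders are then a reasonable choice. Had IgE been required, I would accept some IL-4 and protect first-week growth with about 4,000 low-expressing feeders per well. For this bank, I would confirm the IL-21-only yield in several donors and then scale up.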